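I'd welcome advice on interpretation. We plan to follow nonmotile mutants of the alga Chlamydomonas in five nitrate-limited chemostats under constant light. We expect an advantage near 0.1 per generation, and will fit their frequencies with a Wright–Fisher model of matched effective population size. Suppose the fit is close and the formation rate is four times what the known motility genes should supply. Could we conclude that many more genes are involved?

Your rate would come through a model whose account of reproduction is assumed and never tested. If that account is wrong, fitting moves the free parameters until the curves agree anyway. Behavioural researchers meet this when their models allow too few extreme movements: each stray video frame gets explained as a switch of activity, and the animal appears restless.

Your assumed part is a succession of separate generations, without nutrient-dependent growth or a start-up period. Timing errors could become extra mutations, much as stray frames become extra switches, and send you hunting for genes that don't exist.

So you couldn't conclude that yet. In yeast chemostats with selection near 0.1, Wright–Fisher overstates formation rates three- to fivefold despite fitting well. That would cover your whole excess, although for algae it is only a suspicion. To settle it, simulate your chemostats from inoculation with the alga's growth constants and the rate predicted from known genes, then fit the output with Wright–Fisher. If it returns a fourfold excess, the model alone can explain your result. Refit the real trajectories with the chemostat model, and pursue only the excess that remains.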